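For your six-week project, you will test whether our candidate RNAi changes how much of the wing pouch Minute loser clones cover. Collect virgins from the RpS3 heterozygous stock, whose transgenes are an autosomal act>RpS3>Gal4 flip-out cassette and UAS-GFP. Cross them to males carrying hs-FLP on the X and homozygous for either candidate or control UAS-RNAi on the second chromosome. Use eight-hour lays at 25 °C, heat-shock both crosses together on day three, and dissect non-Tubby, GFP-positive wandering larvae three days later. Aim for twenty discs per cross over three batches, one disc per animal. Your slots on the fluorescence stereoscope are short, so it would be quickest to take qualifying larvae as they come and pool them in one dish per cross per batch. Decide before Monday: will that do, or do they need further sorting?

Pooling is fine unless the qualifying larvae hide a mixture that affects clone coverage. Sex is the first candidate, since male and female discs differ in size and growth, and an X-linked hs-FLP could be expressed differently in each. But the FLP comes from the fathers. A son receives their Y, so he goes through the heat shock with no recombinase, keeps his cassette intact and makes no Gal4 or GFP. A daughter receives their X and can flip. Choosing GFP-positive larvae therefore already gives me females with one copy of hs-FLP, and sexing them would add nothing.

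Could the other genotypes vary? The fathers are homozygous for the RNAi, so every larva has one copy. GFP shows that the cassette and reporter are both present. Taking Tubby to mark the balancer opposite the RpS3 mutation, as the protocol implies, non-Tubby larvae are the Minute heterozygotes I want. Their cells lose the rescuing copy on flipping and become losers among rescued neighbours.

Age could matter because losers are progressively eliminated. However, the lays last only eight hours, both crosses share the heat shock, and every clone has had the same three days when I dissect. Taking wanderers narrows the stage further. One dish per cross per batch keeps treatment and batch identifiable, and a short stay together will not change the clones.

Selecting on GFP might exclude animals whose losers were all eliminated. But the heat shock also flips cells in larval tissues such as fat body and epidermis, which should stay green whatever happens in the wing. I just need to accept GFP anywhere in the animal and score an empty pouch as zero.

I'm confident no further sorting is needed. I'll take non-Tubby, GFP-positive wanderers as they come and pool them in one dish per cross per batch.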